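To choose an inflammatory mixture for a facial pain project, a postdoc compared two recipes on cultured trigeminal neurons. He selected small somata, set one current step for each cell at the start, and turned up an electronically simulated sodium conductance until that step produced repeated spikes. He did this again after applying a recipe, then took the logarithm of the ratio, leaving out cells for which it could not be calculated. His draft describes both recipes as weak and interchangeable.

The draft's conclusion does not follow, chiefly because of the cells selected. Small sensory neurons often need so little extra conductance that strong and weak mixtures alike can produce only a small drop. In dorsal root ganglia, medium–large cells offer several times the absolute shift. That pattern rests on little evidence and may differ in trigeminal neurons, so he should check baseline and shift in both size classes, then compare recipes in the class with room to fall.

The stimulus also needs correcting, since a fixed step can become suprathreshold as the cell changes. Starting from −65 mV, he should redetermine rheobase with two-second steps in each condition and at each conductance. The threshold is the least conductance giving more than three spikes at rheobase, divided by capacitance.

Finally, any omitted cells that fired repetitively with mediators alone were fully converted and belong in the analysis as zeros. He should compare baseline-minus-treatment differences between recipes, with baseline as a covariate.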